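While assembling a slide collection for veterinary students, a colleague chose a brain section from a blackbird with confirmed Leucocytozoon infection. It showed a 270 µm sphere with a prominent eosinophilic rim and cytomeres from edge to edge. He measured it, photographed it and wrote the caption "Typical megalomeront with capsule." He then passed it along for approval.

Stain the next section for smooth muscle actin to test whether that rim is vascular, and inspect it for lining cells, branches and erythrocytes enclosed by an intact wall. A vessel crammed with ordinary meronts could produce this very photograph. If the stain and anatomy both indicate a vessel, change the caption to "intravascular meront cluster." Keep "megalomeront" only if further levels reveal one enlarged host cell with its giant nucleus. Failing both, leave it unstaged. The supporting evidence is scant and comes from owls, so compare several levels before teaching from this slide.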